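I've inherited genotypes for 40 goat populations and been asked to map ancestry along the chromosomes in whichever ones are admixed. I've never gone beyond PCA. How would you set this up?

I'd first work out which populations are admixed, then paint those with MOSAIC, which learns how your other populations relate to the sources and so doesn't need pure references. I'm assuming roughly 50K array data and 15 or more goats per population.

- Establish the chip, assembly and allele coding first, since inherited datasets often mix them. Put everything on one assembly, such as ARS1.
- Clean in PLINK with --chr-set 29, keeping autosomes. Drop SNPs and animals with over 5% missing data, SNPs with minor allele frequency below 1%, and one of each pair of close relatives.
- Make an LD pruned copy (--indep-pairwise 50 5 0.2) for PCA and ADMIXTURE. Try K from 2 to about 20, with cross-validation and several seeds.
- Run f3 tests in ADMIXTOOLS. A Z score below -3 is good evidence of admixture, and the most negative pairs suggest sources. Drift can hide the signal, so keep convincing ADMIXTURE candidates too.
- Phase all the unpruned data together in Beagle, lowering its effective population size setting to a few thousand or less. If you have no genetic map, 1 cM per Mb is a workable start.
- Run MOSAIC on your clearest case with two sources, using the other populations as donors. Admixed donors can usually stay, but if one is closest to both sources, try a run without it.

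Before scaling up, check that the proportions roughly match ADMIXTURE and that the two sources copy different donors. An expected r², MOSAIC's often optimistic estimate of its own accuracy, around 0.8 is good. Near 0.5, suspect missing donors or mixing too old for your marker density. Rst, which measures how differently the donors relate to the two sources, is a rough guide to which. Low values point towards missing donors even when Fst between the sources is high, because MOSAIC tells sources apart through their donors. There's no established cutoff, so compare across your runs. The public AdaptMap goat data can fill donor gaps.

RFMix is a good alternative when you have clearly unadmixed references, while ELAI is useful when phasing is doubtful. Whichever you use, paint a few artificial mosaics built from animals held out of the references, so you know how short a tract you can trust.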